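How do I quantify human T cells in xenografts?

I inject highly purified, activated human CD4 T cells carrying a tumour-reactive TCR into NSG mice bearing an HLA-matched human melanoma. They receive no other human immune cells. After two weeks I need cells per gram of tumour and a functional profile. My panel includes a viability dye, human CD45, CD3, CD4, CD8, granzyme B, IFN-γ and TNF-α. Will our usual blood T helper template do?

Define donors as live human CD45-positive singlets, checking background in tumours from uninjected mice. Count and profile that whole population, then subdivide by CD4, measuring proportions without restimulation. Confirm that negative cells are CD3-positive and CD8-negative.

Your template requires CD4, but transferred mouse cells in tumours can include many CD4-negative descendants with greater killing activity and less cytokine co-production. Excluding such cells understates numbers and cytotoxicity while exaggerating polyfunctionality. Whether human cells do this is uncertain, so report your own negative fraction. If it is negligible, the template will serve.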